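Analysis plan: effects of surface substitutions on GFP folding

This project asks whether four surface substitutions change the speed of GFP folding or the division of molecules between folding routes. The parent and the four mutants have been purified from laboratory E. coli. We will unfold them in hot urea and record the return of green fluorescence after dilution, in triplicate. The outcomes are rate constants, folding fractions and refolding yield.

No phase will be counted as folding merely because it appears during refolding. A mature chromophore survives denaturation, but a preparation may also hold immature protein that folds and then matures, typically providing 10–20% of recovery. Including this signal would lower each folding fraction by 10–20% of its value.

Samples will spend 10 minutes at 95 °C in 8 M urea and 1 mM DTT before 100-fold dilution at 25 °C. Undenatured protein will provide the bleaching correction.

For all five proteins, a parallel sample will be denatured with 5 mM dithionite added and diluted into the same aerated buffer lacking dithionite. Fitting F = A[1 − exp(−kmat·t)] will give its maturation rate. The parent's value will not stand in for a mutant's, since variants can differ about tenfold.

Both recordings will begin at intervals of 25 seconds or less and last about five maturation half-times, or roughly 3.5/kmat.

Unreduced recovery will be fitted to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 free. We expect parent rates near 1.5, 0.15 and 0.02 min⁻¹. The first two conventionally represent routes with correct and incorrect proline isomers. An unsupported third term will be removed. If kmat lies near k2, we will fix k3 at kmat and mark the amplitudes as uncertain.

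The deciding test is whether a free k3 agrees with kmat within uncertainty. If so, our scheme will gain a separate branch from unfolded immature protein, through folded dark protein, to fluorescent protein. Folding fractions will be A1/(A1 + A2) and A2/(A1 + A2), the maturation share will be A3/(A1 + A2 + A3), and yield will explicitly exclude A3. Disagreement will trigger a search for aggregates or trapped intermediates.

Agreement across mutants with different maturation rates would strengthen the assignment, although the immature population would remain inferred. We will look for it by intact mass spectrometry, as species 2 or 20 Da heavier.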